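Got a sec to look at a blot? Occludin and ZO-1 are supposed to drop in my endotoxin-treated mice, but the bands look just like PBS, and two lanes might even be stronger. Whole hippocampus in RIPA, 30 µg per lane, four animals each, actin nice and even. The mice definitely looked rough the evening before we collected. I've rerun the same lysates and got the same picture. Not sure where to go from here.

Your blot may well be right, since endotoxin can open the barrier by relocating junction proteins without lowering their totals. I'd stop rerunning these lysates.

1. Confirm there was a leak, because sickness alone doesn't prove it. Stain any spare perfused tissue for IgG or fibrinogen, or include fluorescein next time to catch smaller leaks.
2. Stain sections for ZO-1, occludin and claudin-5 with CD31, scoring junction continuity blind to catch redistribution.
3. Blot isolated microvessels, since whole hippocampus can mask vascular changes. You'll probably need pooled hippocampi or cortex.
4. If those are negative, compare 6, 24 and 48 hours with six to eight mice per group. If one dose gives no leak in C57BL/6 mice, try 2 mg/kg intraperitoneally on two consecutive evenings, since a bigger dose can kill. Results vary between labs, so check fluorescein uptake 24 hours later.

If you kept the RIPA pellets, extract them in 2% SDS and blot those too, as junctional protein can stay insoluble.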